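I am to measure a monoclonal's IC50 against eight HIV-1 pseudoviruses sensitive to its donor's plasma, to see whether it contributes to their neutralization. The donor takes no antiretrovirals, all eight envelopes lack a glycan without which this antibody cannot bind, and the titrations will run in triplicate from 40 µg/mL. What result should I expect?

Drug carryover is the usual worry with plasma, but this donor is untreated.

I pause instead over turning a graded response into yes or no. Any cutoff designed for strong responders puts faint ones in the same bin as true blanks. An antibody that levels off at 35% inhibition gets no IC50, and I could wrongly dismiss its specificity as irrelevant to the plasma. That would be an occasion for scoring at 20%, with controls.

For that mistake to happen, though, there must be some activity beneath the cutoff. Neutralization requires binding, and this antibody cannot bind these envelopes. A lower threshold would have nothing to rescue.

I expect curves at background and no IC50 for any of the eight. I'll run the ordinary analysis, record them as resistant, and attribute their plasma sensitivity to other antibodies.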